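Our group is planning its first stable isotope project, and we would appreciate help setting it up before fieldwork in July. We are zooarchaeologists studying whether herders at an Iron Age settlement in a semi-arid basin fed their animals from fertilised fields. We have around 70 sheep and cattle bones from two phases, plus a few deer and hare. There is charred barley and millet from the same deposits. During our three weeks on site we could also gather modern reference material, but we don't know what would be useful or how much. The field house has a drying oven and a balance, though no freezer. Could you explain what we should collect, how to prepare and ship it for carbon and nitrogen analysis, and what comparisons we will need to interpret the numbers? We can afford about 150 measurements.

Build the project around the charred grain, since it shows whether crops were enriched enough to leave a signal in livestock. I'd allocate 70 measurements to livestock, 10 to deer and hare, 30 to grain, 25 to modern plants and 15 to duplicates. Confirm that carbon and nitrogen count as one measurement.

Take 0.5 to 1 g of compact, unburnt bone from separate adults, and about ten well-preserved barley grains or several dozen millet grains per sample, covering both phases. Collect wild C3 plants, C4 grasses and C4 forbs such as saltbushes side by side on unfertilised ground, including saline patches, plus crops with known manuring histories. Record species and location.

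You won't need a freezer. Dry plants the same day at 50 to 60°C and pack them in paper with silica gel. Air dry bone and grain, avoid consolidants, and ship in rigid containers. Arrange export and plant import permits now. Have the laboratory extract collagen and pretreat the grain, piloting ten bones first and accepting C:N of 2.9 to 3.6.

Compare livestock with wild herbivores at similar δ13C, and with crops after subtracting about 4‰ from collagen δ15N and 5‰ from δ13C. Add roughly 1.5 to 2‰ to modern plant δ13C for fossil fuel effects. Aridity and wild C4 plants can mimic manured millet, so a convincing case needs both crops and livestock above the wild baseline. Wild C4 plants can exceed neighbouring C3 plants in δ15N, though not everywhere, so check the gap in your own samples. Multiply it by the difference in C4 fraction between phases or species, estimated from δ13C, and subtract that from their δ15N difference before inferring manuring.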